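Artificial vesicles containing 1–2% of the lipid PI3P suit HOPS, a protein complex that links membranes. Its relative CORVET can look inactive on them, yet works with about 10% PI3P in a suitable lipid background.

The antibody MEM154 identifies the V form of a receptor on donor immune cells. On engineered cells, which probably stain poorly because they carry fewer receptors, V can be mistaken for the other form. In both cases, conditions adequate for one target conceal another.

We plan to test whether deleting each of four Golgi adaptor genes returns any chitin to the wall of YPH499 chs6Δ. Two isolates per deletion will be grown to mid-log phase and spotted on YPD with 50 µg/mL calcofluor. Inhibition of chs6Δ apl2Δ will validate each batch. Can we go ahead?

Look at what validates the test. Success with an easy target says little about one nearer the detection limit, which may give no signal.

| Role | Vesicles | Staining | Yeast |
|---|---|---|---|
| Easy target | HOPS | Donor cells | chs6Δ apl2Δ |
| Overlooked target | CORVET | Engineered cells | Partial suppressor |
| False verdict | Inactive | Not V | No restoration |

The plan could therefore reject a contributing adaptor. However, CORVET's remedy of adding more does not transfer: on YPD, 100 µg/mL calcofluor can inhibit trafficking mutants without increased chitin.

Revise the plates to synthetic complete medium with 50 µg/mL, which probably exposes weak effects by boosting chitin synthesis. Include 70 mM potassium phosphate, pH 7.0, or the dye will precipitate. Pilot with chs6Δ apl6Δ as a weak positive and chs6Δ apl1Δ as a specificity control. Compare growth with dye-free plates, and verify hits by measuring chitin.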